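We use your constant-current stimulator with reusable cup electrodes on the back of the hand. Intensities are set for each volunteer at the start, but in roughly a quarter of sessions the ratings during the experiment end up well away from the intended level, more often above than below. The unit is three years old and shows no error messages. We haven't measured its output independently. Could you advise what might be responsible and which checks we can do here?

The likeliest cause is a change in how volunteers perceive the stimulus between calibration and the experiment, followed by changing electrode contact. A fault in the unit is less likely, but the absence of error messages does not confirm its output.

We suggest checking these in order:

- Calibration conditions. Predictable or self-triggered pulses often hurt less than unpredictable ones, so ratings that are high from the first trials point here, especially if volunteers adjust the current themselves. Give a few familiarisation pulses, calibrate twice using the experiment's timing, and confirm with several computer-triggered pulses in random order, lowering the current if they are rated too high.
- Sensitisation or habituation. Ratings that climb or fall gradually suggest these, particularly with closely spaced pulses. Try intervals of at least 10 seconds, with breaks between blocks.
- Electrode contact. Drying paste or a lifting cup concentrates the current in a smaller area and can make it sting, while movement over a nerve can shift ratings either way. Clean and fill the cups consistently, avoid paste bridging them, tape down the leads and support the hand. Replace corroded cups. If reapplying them restores the ratings, contact is the probable cause, but always restart from a low current.
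- Voltage limit. High skin impedance can prevent the set current from being delivered, which would explain only low ratings. Clean the skin, renew the paste and watch the compliance indicator, if fitted.

The quickest first step is to plot ratings against trial number for the affected sessions, looking for an immediate offset, gradual drift or sudden jump.

To check the output, with nobody connected, have a technician place a suitably rated 1 kΩ resistor across the leads and measure it with an oscilloscope and differential probe. Each 1 mA should give 1 V. Check amplitude and pulse width at your usual settings, repeat at 10 kΩ within the voltage limit, and flex the leads to reveal intermittent breaks.

If the output is unstable or outside specification with good leads, stop using the unit and send us the serial number and traces. If it passes and ratings still drift, add a recalibration check between blocks. Base this on ratings during the task, since volunteers who reset their own level can overshoot each time.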